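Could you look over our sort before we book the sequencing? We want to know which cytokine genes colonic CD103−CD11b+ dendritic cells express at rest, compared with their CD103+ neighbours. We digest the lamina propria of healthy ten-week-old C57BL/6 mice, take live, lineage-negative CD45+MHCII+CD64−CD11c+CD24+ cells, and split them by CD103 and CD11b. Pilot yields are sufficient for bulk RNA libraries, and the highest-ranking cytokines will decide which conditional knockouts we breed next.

Most people would trust CD64 to remove macrophages, but your libraries could then credit dendritic cells (DCs) with macrophage Il6. Roughly 30% of your CD103−CD11b+ gate is likely to be CD14+, mixing true DCs with atypical macrophages that lack CD64, F4/80, CD88 and CX3CR1. Dumping CD14 would sacrifice a Th17-inducing DC subset.

Add both CD14 and CD26, and plot them within that gate. Sequence CD14−CD26+ and CD14+CD26+ cells as separate DC samples, with CD14+CD26− macrophages alongside. Choose your knockouts from what the two CD26+ samples express.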